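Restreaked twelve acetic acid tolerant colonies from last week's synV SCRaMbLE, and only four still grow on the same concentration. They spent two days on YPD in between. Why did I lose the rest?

Most likely those eight were never stably tolerant. Colonies can get through a first acetic acid plate by physiological adaptation or by sheltering among other cells, and two days on YPD erases that adaptation. Four out of twelve is a reasonable yield, so freeze those now.

These are the causes I'd consider, likeliest first:

1. The original selection let ordinary cells through. Next time, plate more thinly, include an uninduced control, and use a concentration that stops the parent at the same density.
2. The second plates were harsher. Toxicity depends on undissociated acid, so small pH shifts near the pKa of 4.76 matter, and older plates lose acid. Adjust both medium and acid stock to the same pH, such as 4.5, add the acid once the agar cools to about 55 °C, and use sealed plates of consistent age.
3. The colonies were mixed or still rearranging. Cre-EBD is somewhat leaky, and faster growing sensitive cells can take over on YPD. Purify single colonies on acid, then confirm loss of the Cre plasmid by its marker.
4. The tolerance came from an unstable duplication or extra chromosome. Selection can maintain these, but they make poor strains to build on.

To tell these apart, go back to the original colonies if you still have them. Grow each overnight with and without a sublethal dose of acid, treating the parent the same way, and include your four keepers. Match the cultures to OD600 1, spot tenfold dilutions on pH matched plates at 0, 75, 100 and 125 percent of your screening concentration, and read over three to five days.

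If the eight behave like the parent, they were escapes. If they beat it only at the lower dose, they have modest tolerance that plate variation could hide. If they beat the equally treated parent only after growth in acid, suspect a mixture or instability and test several subclones. If none recover, carry on with your four, and keep the YPD passage as a filter in future screens.

Even with a blank uninduced control, many colonies may be unrearranged, since cells that escape Cre avoid its damage. Check your four by PCR across loxPsym sites and sequence any negatives. Next time, selecting for a marker switched on by Cre alongside the acid will enrich for rearranged cells.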